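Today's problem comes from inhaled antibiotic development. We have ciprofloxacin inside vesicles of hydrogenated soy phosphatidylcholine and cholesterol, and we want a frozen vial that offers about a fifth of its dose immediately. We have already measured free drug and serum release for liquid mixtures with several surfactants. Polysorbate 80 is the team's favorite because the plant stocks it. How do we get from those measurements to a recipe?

Begin by setting the liquid results aside, because freezing changes two things. First, it changes which surfactants you can use. Polysorbate 80 gives agglomerated lipid even with sucrose present. Its close relative polysorbate 20 is fine, as is Brij 30. We cannot explain that, so never substitute without freezing a sample.

Second, freezing turns the enclosed drug into crystals. Only dissolved drug drives release, so the rate roughly halves. Your surfactant mainly determines how much is already outside at the start. Had we wanted speed throughout, we would skip freezing and use 0.2–0.4% polysorbate 20 under hypotonic conditions.

Now for the bench work. Bring the drug to 12.5 mg/mL in 90 mg/mL sucrose, about four parts sugar to one of lipid by weight. Polysorbate 20 at 0.1% should land near our target, so bracket it with 0.05% and 0.2%. Prepare two controls, one never frozen and one frozen with no surfactant. Mix, wait half an hour, and plunge 1 mL aliquots into liquid nitrogen.

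Let them thaw at room temperature, then vortex. Look now, and look again in thirty minutes. Discard anything that settles or grows cloudier. Assay right away, because at pH 6 escaped drug may crystallize by tomorrow. This thawed reading picks your concentration, since freeze-thaw causes most of the leakage.

Next, run release at 37°C in 50% serum. Call the starting percent free R0 and the thirty-minute value R30. Then 100 × (R30 − R0)/(100 − R0) tells you how much of the enclosed drug came out. Also plot B + (1 − B/100) × F(t), where B is your percent burst and F(t) is your frozen control's percent release. If your points follow that line, the burst explains the difference.

These figures have little replication behind them and come from one formulation in vitro. Change the lipid or drug, and you screen again.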